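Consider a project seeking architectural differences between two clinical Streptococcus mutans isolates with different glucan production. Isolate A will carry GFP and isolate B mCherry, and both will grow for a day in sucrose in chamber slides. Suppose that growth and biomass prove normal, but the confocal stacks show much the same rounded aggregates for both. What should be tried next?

Before changing the medium or abandoning the hypothesis, ask what has actually been compared. Each isolate would have been observed in just one engineered form. When the means of detection differs between subjects, its effects can cancel a real difference as readily as invent one. If A aggregates naturally and B forms a lawn until labeled, the two would look alike, and the very contrast being sought would be lost.

An mCherry construct can have this effect on one S. mutans isolate and none on another's architecture. Its frequency and cause are unknown, so it is a candidate explanation, but one that normal growth and biomass leave open.

The next step is to build A-mCherry and B-GFP. Grow all four derivatives and both parents separately, counterstain them alike in a spare channel, and image at least five sites per sample in three independent experiments. If B's red construct is responsible, its parent should form a lawn. Provided that B-GFP and A-mCherry each resemble their parents, continue with that pair. If both parents aggregate alike, accept the similarity under these conditions.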